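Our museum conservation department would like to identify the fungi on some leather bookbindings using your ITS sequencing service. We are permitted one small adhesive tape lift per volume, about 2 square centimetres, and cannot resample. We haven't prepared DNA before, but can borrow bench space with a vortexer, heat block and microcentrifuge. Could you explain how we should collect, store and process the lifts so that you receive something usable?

Since you cannot resample, I'd recommend sending us the lifts dry and unprocessed, and contacting us before sampling to agree extraction arrangements. Such small lifts hold little DNA, and extraction is where it is most easily lost.

Use a fresh roll of clear tape approved by your conservator, discarding the first turn. Wear a mask and fresh gloves for each volume, and clean tools with bleach diluted one in ten, then rinse with sterile water and dry. Photograph the spot and press the tape gently onto the densest growth. Curl it, sticky side inward without touching itself, into a labelled sterile 2 mL tube. Don't fold it or mount it on a slide. Include two or three unused pieces, handled identically, to reveal background DNA.

Keep the tubes dark, bagged with silica gel, and post them at room temperature within a few days. For longer storage, freeze them at minus 20 °C.

If you need to extract them yourselves, use a bead-based kit such as DNeasy PowerSoil Pro, which breaks spores and helps remove inhibitors such as leather tannins. Don't soak the spores off with acetone or ethanol first, as the dried residue may yield no usable DNA. Snip the tape straight into the bead tube, keeping the sticky side exposed to the beads. Add the lysis solution, heat at 65 °C for ten minutes and vortex at full speed for ten minutes using a tube adapter. Follow the remaining kit instructions, eluting in 50 µL, and process a blank tape with each batch. Freeze half and send us half on cold packs, including the blanks. DNA too dilute to measure often still amplifies.

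Either way, first trial the whole process on mouldy leather of no value, and wait for the result before touching the bindings. Tapes vary, so try another if the adhesive comes off in clumps in the bead tube, as this may spoil the extraction. Please also tell us about any past dressings or fumigation, which can impair amplification. Expect identification to genus and sometimes species, although sequencing won't show whether the mould is still alive.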